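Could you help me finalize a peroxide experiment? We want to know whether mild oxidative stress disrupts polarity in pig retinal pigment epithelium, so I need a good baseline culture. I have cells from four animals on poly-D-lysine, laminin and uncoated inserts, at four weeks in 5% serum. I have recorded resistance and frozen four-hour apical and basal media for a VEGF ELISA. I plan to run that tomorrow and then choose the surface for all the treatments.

Choose your baseline by measuring how strongly bestrophin-1 (BEST1) is concentrated basolaterally on each surface. Tomorrow's ELISA could steer you toward uncoated inserts, because coated cultures can show no basal VEGF excess at four hours, or even an apical excess, while being properly polarized. Later, that same readout could make healthy controls seem damaged.

1. Fix inserts from every animal and surface for 30 minutes in 4% paraformaldehyde, cryoprotect in sucrose, and cut 10 µm frozen cross-sections.
2. Label BEST1 and nuclei, and photograph at roughly 63×.
3. Calculate summed fluorescence per signal area separately for the basolateral and apical sides. Divide the first by the second, and look for values above one.
4. Average across animals and take the leading surface. If the animals vary more than the surfaces do, decide by resistance, epithelial appearance and how reliably cultures succeed.

For supporting VEGF data, collect for about 24 hours and multiply concentrations by chamber volumes. Longer collection is not proven to remove coating effects, so check it against BEST1 in your untreated controls.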